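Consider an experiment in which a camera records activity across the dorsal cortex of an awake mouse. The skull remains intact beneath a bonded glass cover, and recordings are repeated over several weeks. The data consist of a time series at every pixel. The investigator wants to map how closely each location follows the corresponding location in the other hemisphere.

Let the midline be x = 0. The desired quantity is r(x,y) = corr[S(x,y), S(−x,y)], where S is the signal. Both positions must be visible. If defects hide a fraction f of a symmetric field, and none mirror each other, the usable fraction is 1 − 2f. Hiding a tenth thus costs a fifth.

Longer recording cannot recover hidden pixels, so f must be minimized during surgery. Cyanoacrylate and methacrylate harden on their own schedule, often preserving bubbles and drying flaws. It follows that inspection should precede hardening, which calls for an adhesive cured on command, such as NOA61.

Apply it centrally, lower the coverslip, fill from the perimeter and eliminate all bubbles under magnification. Only then shield the eyes and solidify it with UV.

The field must also stay transparent. That argues against urea/detergent clearing, which usually degrades over weeks, while EDTA brings no measurable improvement in vessel visibility.

The geometry is exact, but the material's advantage varies between laboratories. Check it by measuring f weekly, and discard both members of every affected pair.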